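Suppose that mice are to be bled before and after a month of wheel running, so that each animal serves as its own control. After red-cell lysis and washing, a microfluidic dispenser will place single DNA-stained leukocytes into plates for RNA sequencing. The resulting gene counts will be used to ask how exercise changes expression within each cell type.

In conventionally sorted mouse blood, a large minority of wells may contain haemoglobin RNA despite lysis and washing, so allow for it here. Pairing cannot cancel contamination that varies between bleeds. Score each well as the mean log(counts per million + 1) of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and record globin's share of counts. If globin is rare or slight, analyse normally. If it is common and substantial, retain those wells and test with and without the score as a covariate, since adjustment is unproven. Report the exercise effects that globin-free wells confirm.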